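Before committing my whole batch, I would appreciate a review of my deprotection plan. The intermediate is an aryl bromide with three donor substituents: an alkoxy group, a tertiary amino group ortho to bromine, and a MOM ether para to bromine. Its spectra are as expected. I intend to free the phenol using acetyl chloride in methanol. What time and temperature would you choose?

Change the reagent to acetyl bromide before tuning either. Acetyl chloride produces HCl, which can strip bromine from your activated ring and install chlorine. HBr should instead allow lost bromine to reattach.

Start from the free base at 0.1 M in dry methanol. At −60 °C, gradually introduce 0.30 mL of acetyl bromide per mmol. Keep it cold for half an hour, then at room temperature until cleavage finishes, in approximately 12 hours. Isolate the hydrobromide simply by vacuum evaporation. Generality is unproven, so first confirm bromine retention on a small scale by LC-MS.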